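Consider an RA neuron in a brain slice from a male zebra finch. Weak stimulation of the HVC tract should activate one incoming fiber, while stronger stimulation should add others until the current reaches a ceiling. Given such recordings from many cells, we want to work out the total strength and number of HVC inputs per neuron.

Ordinarily one cuts straight parasagittal slices and divides maximal by single-fiber current, but this counts only recruitable fibers. With N inputs of mean size q, a recruited fraction f, and linear summation, the maximum is M = fNq. Thus M/q gives fN.

A 26° tilt may raise f, by an undetermined amount. Matching ages holds average N steady, so when q is similar, the ratio of mean maxima between planes estimates their ratio of f. Therefore, cut opposite hemispheres straight and tilted in a few same-age birds, measure M and q across many cells, and adopt for every group the plane with consistently greater M at similar q.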